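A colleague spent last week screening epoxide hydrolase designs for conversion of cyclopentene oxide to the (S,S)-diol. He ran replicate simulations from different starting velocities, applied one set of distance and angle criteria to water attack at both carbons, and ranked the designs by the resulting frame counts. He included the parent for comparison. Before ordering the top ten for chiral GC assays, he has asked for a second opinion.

**Review**

The first thing to inspect is what is attached to the carbons under attack. Phenyl rings or other bulky or conjugating substituents can make near-attack counts misleading, since late clashes and orientation-dependent stabilization lie beyond the reach of classical simulation. Such a substrate would justify comparing both transition states in a large quantum chemical cluster.

Cyclopentene oxide is small and aliphatic. Its reacting carbons adjoin only the methylene groups of a compact saturated ring, with nothing to conjugate and no large substituent to force against the pocket. Counting is a reasonable screen here, and cluster calculations are unnecessary for choosing what to assay.

His procedure is also sound. Independent replicates expose dependence on a single trajectory, and shared criteria treat the two routes equally. He should report predicted ee as the (S,S) count minus the (R,R) count, divided by their sum, together with the variation among replicates. The planned GC measurements will establish the actual selectivities. I recommend ordering the ten designs as proposed.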